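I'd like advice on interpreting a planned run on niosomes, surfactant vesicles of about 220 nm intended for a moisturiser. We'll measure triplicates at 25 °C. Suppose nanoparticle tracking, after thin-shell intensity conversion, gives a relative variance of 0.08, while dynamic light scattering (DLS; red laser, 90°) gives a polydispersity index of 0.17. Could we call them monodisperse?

Your smaller figure has passed through a mathematical filter. Any filter that keeps the centre of a distribution and dims its edges can make a broad population appear narrow.

Yours favours diameters near 225 nm and excludes those near 350 nm. In extruded phosphatidylcholine vesicles, this probably explains why converted variance is typically about 40% below the DLS index, with no better agreement in means. Niosomes are untested, but I would suspect the same false uniformity.

That result would not establish monodispersity. Go back to the number-weighted distribution, estimated by iterative maximum likelihood, and compare its mean and relative variance with the DLS cumulant diameter and index. Do this for both weightings across several preparations before adopting either. If conversion is responsible, the native variances should lie nearer the index, and where both exceed 0.1 you should report the batch as polydisperse.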